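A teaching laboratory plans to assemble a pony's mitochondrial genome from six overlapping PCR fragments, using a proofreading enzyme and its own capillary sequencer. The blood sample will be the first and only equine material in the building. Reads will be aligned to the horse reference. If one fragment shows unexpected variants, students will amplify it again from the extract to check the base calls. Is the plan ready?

Separately made pieces are being joined, and only a surprising one will be rechecked. That can be unsafe, because pieces may be exchanged between samples. In a batch of human genomes, the odd fragment may be the only one from the right person, so it reproduces while the rest remain wrong. There, both sides must be retested from the original DNA.

Such an exchange needs a second source similar enough to pass unnoticed. This laboratory has only one equine source, and a fragment from any other animal on hand would be obvious on alignment. The five unremarkable fragments cannot belong to another pony.

The plan can run as written. Students should repeat the surprising fragment, compare the traces and assemble as usual, without re-amplifying the others.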